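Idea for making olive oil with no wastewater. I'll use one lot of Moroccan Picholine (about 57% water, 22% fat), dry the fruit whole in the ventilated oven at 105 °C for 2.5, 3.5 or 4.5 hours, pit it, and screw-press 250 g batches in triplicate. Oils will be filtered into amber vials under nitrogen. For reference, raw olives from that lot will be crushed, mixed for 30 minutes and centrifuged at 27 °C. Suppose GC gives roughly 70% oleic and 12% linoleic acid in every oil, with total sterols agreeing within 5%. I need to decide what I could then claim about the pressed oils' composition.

The detail that stands out is up to 4.5 hours at 105 °C in moving air, which could oxidize the oil before it reaches the press. Would that undermine the comparison? It would have to destroy enough material to shift the fatty acid percentages or the sterol total, and there is little reason to expect that. The fruit starts at 57% water, so evaporation keeps it below oven temperature for much of the drying, and the oil is enclosed in tissue with its own antioxidants. Oleic acid and sterols are also fairly stable at this temperature. Even a peroxide value of 20 meq/kg corresponds to only roughly 0.3% of the fatty acid chains being oxidized.

My design checks this directly, too. The reference comes from the same lot and never enters the oven. Linoleic acid oxidizes much faster than oleic, so substantial damage would show as linoleic falling below the reference and dropping further with drying time. Finding 12% throughout means there is no appreciable loss. Sterol totals within 5% are about as close as I would expect from routine analytical variation.

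So I could claim that, for this lot of Moroccan Picholine, drying whole fruit at 105 °C for 2.5 to 4.5 hours and then screw-pressing gives oil with essentially the same oleic acid (about 70%), linoleic acid (about 12%) and total sterol content as extraction by centrifugation at 27 °C. Both fatty acid values are within the normal ranges for olive oil.

I will word the claim around those measurements, since they do not report on tocopherols, phenols, squalene or virgin grade, and give the triplicate means and standard deviations beside the reference. As none of the three drying times changes the measured composition, I can choose among them on oil yield and energy use.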